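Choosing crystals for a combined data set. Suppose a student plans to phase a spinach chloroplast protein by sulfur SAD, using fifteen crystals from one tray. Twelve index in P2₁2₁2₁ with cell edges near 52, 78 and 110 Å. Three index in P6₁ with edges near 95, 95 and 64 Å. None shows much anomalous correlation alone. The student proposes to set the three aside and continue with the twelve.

Discarding crystals is premature when the only complaint is weak anomalous signal. In a series of lightly damaged Ric-8A crystals of one form, a near-default AIMLESS merge can appear empty even though phenix.scale_and_merge, given all the same sweeps, exposes most of the sulfurs. Cell differences of a percent or so are tolerable there.

Here, however, three crystals have a different space group and an unrelated cell. Merging assumes that observations assigned to one reflection estimate the same intensity. In the hexagonal form the molecules pack differently, and a given index refers to a different point in reciprocal space. No scale factor or weighting scheme can make those intensities equivalent to the orthorhombic ones. This holds whatever caused two forms to grow in one tray.

The student's selection is therefore correct, and it needs no trial merge of all fifteen to justify it. File the three hexagonal data sets separately, scale and merge the twelve orthorhombic sets with Friedel mates kept apart, and proceed to the sulfur search.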